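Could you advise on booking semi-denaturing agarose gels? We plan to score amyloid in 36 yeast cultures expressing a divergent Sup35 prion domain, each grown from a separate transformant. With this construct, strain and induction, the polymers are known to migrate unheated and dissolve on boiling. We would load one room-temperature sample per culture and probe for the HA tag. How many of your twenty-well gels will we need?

Independence of replicates is usually the first concern, but your separate transformants take care of that.

The lane count depends on whether a single expected pattern can decide every call. Such a rule undercounts whenever some true positives cannot show that pattern. Among untested prion domains this is a real risk, since some amyloids resist boiling and some give no smear until boiled.

Your domain is divergent, but its behaviour is established for the exact construct and conditions you will use. Its polymers enter the gel unheated, so the ordinary lane will reveal them.

Please book two gels, each holding eighteen cultures, an amyloid control and a soluble control. Clear lysates at 1,600 g for 10 minutes and incubate them in sample buffer with 1% SDS for 7 minutes at room temperature. We will score the smears as usual.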